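A cell biologist might assume that a dose of bacterial broth tolerated by one cell line will suit another. Yet MRS broth, through an unknown ingredient, harms bronchial cells at levels that bile duct cells withstand, and the bacteria get the blame.

Similarly, a normally mild insect virus can devastate mosquito cells lacking an antiviral defence. A second virus then grows poorly, probably because its hosts are dying, which resembles specific exclusion. Both exposures are trusted outside the conditions where they were harmless.

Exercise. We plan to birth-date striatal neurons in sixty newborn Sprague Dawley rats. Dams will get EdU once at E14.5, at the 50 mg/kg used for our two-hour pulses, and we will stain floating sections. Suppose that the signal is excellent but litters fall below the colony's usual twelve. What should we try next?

Solution. Tolerance over hours is being assumed to hold for a week, although damage accumulates with time. The embryos stand where the vulnerable cultures stood, and their loss could be misread as low fertility. Extra dams would simply receive the same exposure.

Lower the dose first. One EdU injection above about 25 mg/kg can leave fewer rat pups at birth, probably through injury during subsequent divisions, whereas 10 to 25 mg/kg largely spares litters and labels clearly. Give the next few dams 25 mg/kg and compare live births with colony records. If litters stay small and the signal strong, approach 10 mg/kg, and only then recalculate the order.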